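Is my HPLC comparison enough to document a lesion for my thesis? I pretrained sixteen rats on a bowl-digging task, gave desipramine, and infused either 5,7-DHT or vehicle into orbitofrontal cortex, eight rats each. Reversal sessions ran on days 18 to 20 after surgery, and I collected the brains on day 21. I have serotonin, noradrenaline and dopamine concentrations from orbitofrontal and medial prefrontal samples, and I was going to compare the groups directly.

A quick verdict that end-of-study tissue cannot verify a local lesion would cost you extra rats for nothing. That objection applies when months pass before collection. Orbitofrontal serotonin can return to sham levels by about three months, so long experiments need a separate cohort sampled during the decisive test.

You collected on day 21, one day after reversal ended. Your samples already represent the period you care about, and you can run the comparison you intended.

Test raw orbitofrontal serotonin concentrations between lesion and sham groups, for example with Welch's t-test, and give the difference with its confidence interval. Plot each rat, and report 100 × lesion mean/sham mean. Something near a fifth of sham is a reasonable expectation at this stage, although that is a rough guide that depends on your dose and placement.

Then compare noradrenaline, dopamine and the medial prefrontal samples with their sham counterparts to assess selectivity. Avoid normalizing to medial prefrontal serotonin, which can rise after an orbitofrontal lesion. Apply any prespecified inclusion rule as usual.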